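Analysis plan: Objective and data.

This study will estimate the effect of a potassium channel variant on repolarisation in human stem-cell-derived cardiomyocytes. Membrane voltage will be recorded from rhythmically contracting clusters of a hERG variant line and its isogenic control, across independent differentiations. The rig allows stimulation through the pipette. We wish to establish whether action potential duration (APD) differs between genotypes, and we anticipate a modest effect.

Spontaneous and paced APD90 will each be tested at a significance level of 0.025, using averages of at least ten consecutive stable beats. Both are needed because stimulation may mask a difference, probably by pre-empting late-diastolic depolarisation. Unstimulated activity will be recorded first, without holding current, and interpreted alongside cycle length. As the mechanism remains unproven, we will compare take-off potential and maximum upstroke velocity in both modes. The paced endpoint will use 1 Hz, or the slowest rate controlling both lines. Faster rates selectively exclude long-APD clusters and will be secondary, with capture fractions reported.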